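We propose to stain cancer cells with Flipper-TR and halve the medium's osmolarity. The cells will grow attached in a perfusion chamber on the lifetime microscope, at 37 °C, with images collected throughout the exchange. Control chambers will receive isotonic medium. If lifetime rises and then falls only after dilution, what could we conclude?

This proposal relies on living specimens to show a fleeting state. That becomes costly when people avoid a useful treatment because they wrongly expect it to erase their signal. In milk sequencing, for instance, enough bacterial DNA can unexpectedly survive ethanol storage and host DNA digestion to be detected. With Flipper-TR, refusing fixation can let cells recover before imaging, although prompt fixation could have retained the difference.

Here, though, the cells are already under the objective as they swell, so there is no gap for fixation to bridge. Image live as proposed. Report the change relative to isotonic controls as consistent with a temporary rise in membrane tension, followed by recovery.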